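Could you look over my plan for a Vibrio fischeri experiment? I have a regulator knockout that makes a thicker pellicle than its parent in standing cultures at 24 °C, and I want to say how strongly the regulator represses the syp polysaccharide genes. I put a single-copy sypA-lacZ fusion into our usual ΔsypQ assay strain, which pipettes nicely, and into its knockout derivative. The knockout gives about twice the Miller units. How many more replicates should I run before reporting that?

Put your next replicates into strains that still have sypQ, and take the effect size from those. Blocking polysaccharide synthesis can make a regulator with almost no effect on this promoter look like a twofold repressor. A shared deletion cancels only if it does not interact with the regulator mutation, and more replicates would simply reproduce any interaction.

1. Place the same single-copy fusion in the wild type and the regulator knockout, leaving all matrix genes intact.
2. Grow independent cultures of these alongside your two ΔsypQ strains, standing at 24 °C in your pellicle medium. Shaking can change the answer.
3. Harvest pellicle and liquid together, disperse them thoroughly, and read OD600 from the suspension you will assay. If clumps remain, check against total protein, since undercounted biomass inflates the stickier strain's activity.
4. Calculate Miller units as 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).
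5. Report knockout divided by wild type for the intact pair, with a confidence interval and the absolute difference.
6. Test genetic interaction separately, using a two-way ANOVA on log activity with regulator status and sypQ status as factors. The interaction term compares the two ratios.

If the ratios agree within a usefully narrow interval, you can keep your assay strain for this promoter and condition. Otherwise, verify the genotypes and normalisation, and use the intact value. An intact ratio close to one means no substantial transcriptional effect, even though the pellicle may need this polysaccharide. In that case, examine other outputs, such as the cellulose promoter, again in intact cells.

The evidence for this distortion covers just one regulator and promoter in this species. Its mechanism is unknown, and measurement error in sticky cultures is not fully excluded, so let your four strains settle the matter for your regulator.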